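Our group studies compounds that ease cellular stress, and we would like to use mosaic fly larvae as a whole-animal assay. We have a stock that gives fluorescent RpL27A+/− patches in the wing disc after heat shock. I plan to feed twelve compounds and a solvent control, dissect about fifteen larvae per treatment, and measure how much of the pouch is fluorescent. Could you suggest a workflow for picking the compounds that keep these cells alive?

The usual approach is to pool the larvae from each vial and rank mean coverage, which lets sex ratio masquerade as drug action. Minute cells occupy substantially less pouch in males, and the two distributions can barely overlap. An inactive compound can top your ranking because you picked mostly females.

1. Sex every larva before dissection. Male gonads appear as large, clear ovals in the posterior fat body. Choose one sex for the whole screen, or keep separate results for each.

2. Measure the baseline gap using males and females from one solvent vial. The evidence comes from a single laboratory, and the absolute difference needs establishing under your induction conditions.

3. Put same-sex solvent controls in every heat-shock batch, because coverage drifts between batches even within a sex. Use replicate vials for each compound.

4. Divide loser area by pouch area for each disc. Subtract the mean of the matching controls, and rank compounds on that difference.

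5. Stain for apoptosis and image the entire epithelium, since dying cells tend to lie basally. Calculate the apoptotic fraction of losers within two cell diameters, about 8 µm, of winners. Do the same separately for patch centres. Border death has no detectable sex difference and is fairly steady across batches.

6. Read the two measurements together. Higher coverage with less border death supports protection from competitive killing. Changed coverage with unchanged death suggests an effect on growth. Keep compounds that reduce death without raising coverage, because inhibiting apoptosis need not enlarge the patches.

7. If you suspect uneven induction, test neutral clones and an autosomal hs-FLP. Expect no sex gap in the former and a persisting Minute gap with the latter, which argues against FLP dosage.

Report any baseline difference simply as lower coverage in males. Its mechanism is unknown, and it does not demonstrate stronger competition.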